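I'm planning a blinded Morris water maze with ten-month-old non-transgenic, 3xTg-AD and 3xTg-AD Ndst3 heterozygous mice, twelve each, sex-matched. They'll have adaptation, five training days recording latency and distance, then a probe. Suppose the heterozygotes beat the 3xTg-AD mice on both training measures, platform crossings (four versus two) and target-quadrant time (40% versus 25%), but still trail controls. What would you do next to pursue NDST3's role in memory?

I'd treat that as a partial rescue of spatial memory and go after the mechanism, starting with the hippocampi of these same mice.

Could the heterozygotes simply be better swimmers? Faster swimming would shorten latency and could add crossings. But they also take shorter paths, and speed alone doesn't make a route more direct. They then spend 40% of the probe in the target quadrant, while the 3xTg-AD mice sit at the chance level of 25%. A stronger swimmer with no memory of the location would still average about 25%. So motor performance doesn't explain this pattern, and I'm comfortable building on it.

I'd fix one hemisphere and freeze the other. First I'd confirm how far NDST3 protein falls with one allele lost, then measure soluble and insoluble amyloid-beta, plaque burden, phosphorylated tau, synaptic markers and glial activation across all three groups. Full-length APP and its fragments, together with lysosomal markers and cathepsin maturation, would help indicate whether amyloid production or clearance has changed.

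After that, I'd knock down Ndst3 in the hippocampus of adult 3xTg-AD mice and restore it in the heterozygotes, adding a second task such as object location. The heterozygotes have had reduced NDST3 all their lives, so I'd want to know where and when the reduction helps. If adult knockdown improves memory and restoration removes the benefit, you'd have a strong case for hippocampal NDST3 as a target.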